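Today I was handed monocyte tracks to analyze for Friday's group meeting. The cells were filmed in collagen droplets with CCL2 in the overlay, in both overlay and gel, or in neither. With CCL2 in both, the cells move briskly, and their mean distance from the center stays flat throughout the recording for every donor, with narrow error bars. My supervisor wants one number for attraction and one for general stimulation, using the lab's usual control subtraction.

My first question is whether subtracting this control could take away real attraction. It could if the control cells were creeping outward. Equal dosing of gel and overlay may leave a weak gradient, perhaps because collagen binds some attractant, although that explanation is untested.

But these control cells move briskly without gaining any distance from the center. They are motile enough to reveal a bias, and the narrow error bars leave little room for one. There is no drift to eat into the response, so I will use the lab's subtraction.

I will check that the frame intervals match and apply one analysis window to every condition. Radial velocity v is the average change in distance from the center divided by the frame interval, and speed s is the average step length divided by that interval.

For attraction, I will report v(overlay only) − v(both). For general stimulation, I will report s(both) − s(neither). Each gets a confidence interval across donors, and the flat control trace can go beside them on Friday's slide.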